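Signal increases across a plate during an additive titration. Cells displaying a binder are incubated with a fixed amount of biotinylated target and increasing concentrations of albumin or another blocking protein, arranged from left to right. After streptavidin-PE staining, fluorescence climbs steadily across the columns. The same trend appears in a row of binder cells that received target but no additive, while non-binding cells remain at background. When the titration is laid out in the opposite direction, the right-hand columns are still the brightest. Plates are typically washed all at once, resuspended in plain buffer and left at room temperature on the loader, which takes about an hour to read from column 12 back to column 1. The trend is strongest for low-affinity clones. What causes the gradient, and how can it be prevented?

The gradient is almost certainly caused by target dissociating while the plate waits to be read. Washing removes free target, so bound target and its streptavidin-PE are gradually lost. Column 12 is read first and is brightest, while column 1 has an extra hour to decay. Low-affinity clones usually have faster off-rates and therefore lose the most. The no-additive row and reversed layout rule out the additive as the cause.

To confirm it, fill a row with identical stained cells and read from column 1 to 12. The gradient should flip, and rereading the first well after an hour should show a drop. If the right side stays brightest, check the washer or dispenser instead.

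To prevent it, work through these in order:

1. Keep everything cold after target binding. Use ice-cold washes, stain with streptavidin-PE for 15 to 20 minutes on ice, and use a cooled loader if available. This usually slows dissociation substantially.

2. Shorten and equalize the wait. Without a cooled loader, keep samples on ice and load two or three columns at a time. Smaller volumes and collecting about 5,000 relevant events also speed up the read. For very weak binders, stagger washing and staining so each batch has the same interval before acquisition.

3. Fix the cells if the plate must sit unattended. Try 1 to 2% paraformaldehyde for 15 minutes immediately after the final wash, in protein-free PBS, then wash again. Compare against promptly read unfixed cells and check that the signal holds for an hour.

4. Separate dose from read order. Randomize positions or run duplicates in opposite orientations, and keep a no-additive control in every column to reveal remaining drift.

Existing data can be approximately corrected by dividing each background-subtracted value by that of the same clone's no-additive well in the same column. Repeat any important titrations, particularly where the last wells approached background, since the drift could have hidden a real additive effect.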